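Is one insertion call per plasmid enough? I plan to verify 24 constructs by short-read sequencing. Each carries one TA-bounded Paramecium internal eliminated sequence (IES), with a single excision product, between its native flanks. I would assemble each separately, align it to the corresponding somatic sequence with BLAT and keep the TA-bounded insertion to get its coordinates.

Yes. That procedure runs into trouble in genome-wide Paramecium catalogues, where it skips some IESs, such as two lying just a base or a few bases apart, nested elements or those with alternative boundaries. Each of your plasmids holds one element that is excised in one way, so none of those arrangements is present. One insertion is the correct description. Do the ordinary verification that the assembled insert matches your design and that removing the IES leaves the expected somatic junction, then report one call for each construct.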